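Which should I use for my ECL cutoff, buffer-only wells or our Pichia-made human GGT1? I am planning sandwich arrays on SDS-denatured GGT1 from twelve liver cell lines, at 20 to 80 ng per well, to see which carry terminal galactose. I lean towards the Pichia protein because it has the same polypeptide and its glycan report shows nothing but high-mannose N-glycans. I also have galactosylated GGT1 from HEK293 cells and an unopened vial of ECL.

Run both in a pilot before choosing. ECL can bind denatured Pichia GGT1 in spite of that glycan report, sometimes more strongly than it binds a galactosylated form. Your cutoff could then exclude lines that really are positive. Labs get differing results, so only your own vial and assay can settle it. Buffer shows the background, but cannot show what captured protein adds.

Put the Pichia and HEK293 proteins on the array at 20, 40 and 80 ng, with buffer alone, all in triplicate. Confirm equal capture using an anti-GGT1 probe, and develop matching wells with ECL.

If the Pichia protein sits at buffer level throughout and the HEK293 protein binds, choose the Pichia protein. Begin with its mean plus three standard deviations as the cutoff, and retest when you change lots.

If it binds, the first thing to try is your liver cell GGT1 treated with β-galactosidase. Verify the digestion, repeat the pilot with it, and adopt it only if it reads at background.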